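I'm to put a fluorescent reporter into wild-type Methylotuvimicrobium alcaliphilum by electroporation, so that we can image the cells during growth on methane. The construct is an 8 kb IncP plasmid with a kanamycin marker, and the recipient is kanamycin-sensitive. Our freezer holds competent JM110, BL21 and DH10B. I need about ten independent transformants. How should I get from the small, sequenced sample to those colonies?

Background growth would be most people's first concern, but the recipient is sensitive to the antibiotic.

The less obvious matter is that I must amplify this DNA in one organism for use in another. The sequence will be the same from any of my three strains, but the methyl groups on it won't. Recipients can discriminate on those groups alone, using nucleases that are either provoked or blocked by them.

My instinct would be JM110, since bare DNA slips past the defences of many bacteria. That reasoning can't tell me what this species prefers, and in fact it goes the other way. Plasmid from hosts lacking Dcm, or both Dam and Dcm, can give no transformants, perhaps because sites are left open to cutting. BL21, which lacks Dcm naturally, is therefore a poor bet too. With either, I could lose weeks blaming the pulse or the reporter.

So I'll grow the plasmid in DH10B, which is Dam⁺ Dcm⁺, and write the host on the tube. Alongside it I'll pulse a known replicating vector, also from DH10B, and cells without DNA. I'll start with overnight recovery without antibiotic and check colonies by PCR. If only the known vector works, I'll examine my construct and its preparation. If IncP vectors establish poorly in general, I'll ask for a strain cured of the native plasmid, which may compete with them. Curing helps conjugation and might help here, whereas merely switching to conjugation would leave the competitor in place.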